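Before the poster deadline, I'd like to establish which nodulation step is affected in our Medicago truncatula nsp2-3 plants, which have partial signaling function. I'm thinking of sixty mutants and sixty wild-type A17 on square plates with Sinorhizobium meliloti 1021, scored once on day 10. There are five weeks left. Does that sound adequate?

Add a matching set inoculated with S. medicae WSM419. Your mutant is slow to start nodules with 1021, whereas with WSM419 it has no visible early delay but still develops abnormally. Your headline would therefore depend on the inoculum, and A17, whose timing looks alike with both, wouldn't expose that.

Stage all four groups by microscope and count precursors and nodules at 4, 10 and 18 days after inoculation. The last date separates delay from blockage. Compare genotypes within each strain, and give each strain its own poster panel.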